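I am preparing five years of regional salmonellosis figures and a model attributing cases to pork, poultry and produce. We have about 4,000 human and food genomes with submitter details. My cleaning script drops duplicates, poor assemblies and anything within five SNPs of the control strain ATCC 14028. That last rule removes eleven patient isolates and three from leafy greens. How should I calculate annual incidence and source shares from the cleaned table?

Restore those fourteen records first. Descendants of ATCC 14028 circulate outside laboratories and can match stocks exactly, so no SNP cutoff separates artefacts from infections. Your rule will barely change total incidence, but it could hide a food source.

For each record, ask every handling laboratory which controls it used and when. Seek independent repeat cultures and histories of food, animal and laboratory exposure, and verify sources and dates with submitters. Inspect the assemblies after removing contaminating DNA and sequencing controls. Engineered markers indicate laboratory origin, new natural plasmids or prophages favour outside circulation, and finding neither is uninformative.

Then classify each record as contamination, laboratory-acquired, acquired outside or unresolved.

Calculate annual incidence as cases divided by population, multiplied by 100,000. Include symptomatic, culture-positive patients unless independent evidence indicates contamination. Laboratory-acquired infections count as cases but stay out of food attribution.

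Fit the attribution model with and without unresolved records, and report both sets of shares. Do not assign these patients to the greens on similarity alone, because identical core genomes occur in unrelated settings.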